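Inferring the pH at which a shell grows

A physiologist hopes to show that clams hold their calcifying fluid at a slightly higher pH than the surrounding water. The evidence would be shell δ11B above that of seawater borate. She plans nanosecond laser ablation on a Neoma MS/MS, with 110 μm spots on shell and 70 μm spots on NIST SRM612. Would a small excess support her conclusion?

Shell δ11B is calculated by comparing the shell's isotope ratio with that of glass measured before and after it, assuming that both share the same bias. On this instrument, a wider beam on the carbonate raises the result, contrary to the fall seen on Neptunes. Her plan could therefore create the very excess she seeks, and cannot support the conclusion.

She should ablate both materials at one size between 50 and 80 μm with identical laser settings, check a carbonate standard against its accepted value, and interpret only the excess that remains.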